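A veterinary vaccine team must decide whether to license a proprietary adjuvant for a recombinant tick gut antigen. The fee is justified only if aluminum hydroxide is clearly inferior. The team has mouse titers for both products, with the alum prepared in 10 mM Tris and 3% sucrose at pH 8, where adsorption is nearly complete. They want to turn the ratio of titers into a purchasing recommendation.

Let N be the titer with the new adjuvant, A the titer with the tested alum, and B the titer with well-formulated alum. The observed ratio factors as N/A = (N/B) × (B/A). Only N/B is worth a fee, since B/A is available by changing buffer.

Complete adsorption does not establish that B/A equals one. Alum's potency can also depend on ionic strength, I = ½Σcz², the half-sum of ion concentrations times their squared charges. Here I is at most about 5 mM, a thirtieth of the physiological value, and such preparations can be weak despite excellent binding.

No standard correction exists, because the evidence for salt rests on a single antigen. The team must therefore estimate B. They should prepare alum in final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, verify adsorption and epitopes, and test it alongside both existing products and antigen alone. Aluminum should stay fixed across three antigen doses covering two orders of magnitude. The better-responding alum defines B, and the recommendation should rest on N/B after each immunization.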